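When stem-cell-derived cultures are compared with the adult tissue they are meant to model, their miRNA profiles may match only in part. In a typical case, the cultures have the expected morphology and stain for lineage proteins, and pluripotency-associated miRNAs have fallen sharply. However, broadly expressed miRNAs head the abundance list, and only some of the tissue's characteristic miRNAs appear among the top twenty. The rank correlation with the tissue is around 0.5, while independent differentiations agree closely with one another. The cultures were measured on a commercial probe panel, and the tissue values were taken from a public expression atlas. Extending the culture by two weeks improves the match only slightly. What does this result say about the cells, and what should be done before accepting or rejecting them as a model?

The cells look like a reproducible, probably immature version of the right lineage, but this comparison cannot tell you how good a model they are. Probe panels and sequencing atlases have different sequence biases, and even identical RNA can correlate only modestly across platforms. A value of 0.5 could therefore be largely technical, and broadly expressed miRNAs head many real tissue profiles too.

A panel can also miss a dominant miRNA outright, as the nCounter human v1 kit can with miR-124 in neurons. Check the tissue's expected miRNAs against the probe list and unfiltered counts, and run RT-qPCR on any that are absent or near background, alongside two well-detected miRNAs for scale.

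The biological explanations are a fetal-like state, which two extra weeks would barely change, and cell composition, since tissue includes blood, vessels and other cells that cultures lack.

The deciding experiment is to run adult tissue, fetal tissue if available, and your cultures together on the same panel, ideally with three donors or differentiations each and the same extraction. Include undifferentiated cells and an unrelated tissue to show what a poor match looks like. Compare only miRNAs above background, and examine enrichment over the undifferentiated cells, which largely cancels bias among working probes.

If the tissue's characteristic miRNAs also rank low in your tissue run, the platform is responsible. If the cultures resemble fetal tissue, they are immature. If the missing miRNAs belong to other cell types, compare against purified primary cells. Without tissue, sequence the cultures using the atlas's library method.

Accept or reject them on whether they perform the function you need and express the miRNAs relevant to it.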